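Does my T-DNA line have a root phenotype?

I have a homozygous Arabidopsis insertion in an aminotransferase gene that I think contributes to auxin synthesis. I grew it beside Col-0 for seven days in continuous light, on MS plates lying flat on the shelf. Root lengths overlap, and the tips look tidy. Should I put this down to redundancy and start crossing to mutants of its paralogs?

Best answer: Change the growth conditions first. Even wei8 (taa1), a real auxin biosynthesis mutant, has roughly normal root length in your setup. Grown vertically for three dark days and then four light days, it shows badly impaired gravitropism and degenerating meristems. Flat plates reveal much less.

Sow Col-0, wei8 and your line in a row on each replicate plate. Stratify for three days at 4°C and give two hours of light. Stand the plates upright at 22°C for three days in darkness, then four in continuous light.

Photograph the undisturbed roots, and divide each root's downward progress by its length. Straight downward growth scores one. Then stain with propidium iodide and count degenerated meristems by confocal microscopy.

A negative result is informative only if wei8 is clearly abnormal and Col-0 is healthy. The evidence comes mainly from one mutant in one laboratory, so if your controls look alike, vary orientation and lighting until they separate. If your line shows defects, confirm the cause by auxin measurement or rescue.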